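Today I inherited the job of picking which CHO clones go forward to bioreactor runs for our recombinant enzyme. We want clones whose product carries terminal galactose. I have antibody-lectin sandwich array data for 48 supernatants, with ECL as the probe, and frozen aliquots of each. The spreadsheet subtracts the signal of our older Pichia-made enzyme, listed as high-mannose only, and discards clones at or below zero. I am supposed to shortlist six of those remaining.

Before ranking anything, I need to know what that subtraction removed. ECL can bind high-mannose yeast protein more strongly than a galactosylated version, and GSL-1 and EEL can bind it too. Good clones may have been discarded, while a mannose-rich clone could look excellent. Support for this is thin and results differ among labs, so I will check the raw Pichia signal against buffer-only spots.

I will restore all the clones and make negatives by digesting their product with β1-4-galactosidase, with mock digests alongside and removal verified independently. An antibody probe will confirm equal capture, and dilutions will locate the range where signal rises with input. Once I have investigated any digested control well above buffer, my cutoff will be the mean of replicate digested wells plus three standard deviations.

A clone qualifies only if it clears that cutoff and loses signal on digestion. I will also probe every product with microvirin, treating ECL signal as ambiguous wherever high-mannose glycans appear. Then I can shortlist six by their galactosidase-sensitive signal.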